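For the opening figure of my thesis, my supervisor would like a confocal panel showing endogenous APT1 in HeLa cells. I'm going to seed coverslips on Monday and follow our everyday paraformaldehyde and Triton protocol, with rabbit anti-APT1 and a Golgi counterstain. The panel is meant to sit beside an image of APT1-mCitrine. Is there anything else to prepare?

I'll need APT1 siRNA and mouse anti-TOM20. Our everyday protocol can miss endogenous APT1, whereas SDS and heat bring out mostly mitochondrial staining. I shouldn't expect matching panels either, since mCitrine causes the fusion's Golgi and plasma membrane pattern.

Labs disagree here, so I'll try both preparations on control and silenced cells. Retrieval replaces Triton with 30 minutes in Tris-EDTA containing 5% SDS, pH 9.0, followed by 5 minutes submerged at 95°C. If it alone yields staining that silencing erases, I'll make the figure that way, with TOM20 alongside.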